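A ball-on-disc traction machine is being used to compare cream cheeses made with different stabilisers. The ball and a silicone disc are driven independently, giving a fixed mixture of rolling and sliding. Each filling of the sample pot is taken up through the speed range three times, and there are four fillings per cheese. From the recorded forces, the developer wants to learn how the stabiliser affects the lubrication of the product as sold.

Let T be the intact cheese's friction coefficient at some speed. The ball keeps revisiting one track, where shear may merge droplets and leave fat behind. Apart from noise, sweep k then gives

μₖ = T − Fₖ,

where Fₖ is the reduction due to accumulated fat. For cheeses A and B, the measured difference is

[T(A) − T(B)] − [Fₖ(A) − Fₖ(B)].

Because formulations differ in fragility, the second bracket need not cancel, and replication cannot remove it. Pooling sweeps carries it into the result, as does keeping only the settled ones.

F should be smallest at k = 1. Hence the representative Stribeck curve is the mean first sweep of the four fresh fillings, with their standard deviation. Do no running-in with cheese present. Inspect each trace for a local dip, beyond which even this sweep may reflect altered material.

Subtraction gives μ₁ − μ₃ = F₃ − F₁. Therefore, keep separate means for the later sweeps, and use each filling's peak values in (μ₁ − μ₃)/μ₁ to gauge shear stability.

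The film remains an inference, so look for enlarged droplets in material recovered from the track.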